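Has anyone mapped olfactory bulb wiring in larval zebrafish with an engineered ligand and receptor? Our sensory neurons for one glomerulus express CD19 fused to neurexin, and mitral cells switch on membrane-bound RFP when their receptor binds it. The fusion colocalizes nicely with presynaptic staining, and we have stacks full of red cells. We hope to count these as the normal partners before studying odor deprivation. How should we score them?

Score known non-partners first. In flies, neurexin ligands can label unconnected neurons despite convincing presynaptic staining, probably through nonsynaptic contacts, so counting every red cell could inflate connectivity.

Build synaptobrevin and syndecan versions too. For each ligand, count labeled mitral cells whose dendrites are confined to other glomeruli, verifying that they express receptor. Reject constructs exceeding the background in fish without the ligand driver, and confirm that expected partners appear. Results vary between labs and may not transfer to fish, so let this check choose your targeting domain.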